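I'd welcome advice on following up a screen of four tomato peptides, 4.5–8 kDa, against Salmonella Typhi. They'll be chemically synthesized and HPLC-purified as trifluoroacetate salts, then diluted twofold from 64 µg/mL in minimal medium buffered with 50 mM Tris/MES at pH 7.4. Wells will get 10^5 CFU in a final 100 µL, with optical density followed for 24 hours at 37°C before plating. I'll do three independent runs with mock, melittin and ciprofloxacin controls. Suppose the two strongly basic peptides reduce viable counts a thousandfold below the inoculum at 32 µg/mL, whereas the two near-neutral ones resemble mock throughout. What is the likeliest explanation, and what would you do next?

Basic peptides bind the negatively charged lipopolysaccharide of Salmonella, displace the divalent cations that stabilize it, and can then disrupt the membranes or reach targets inside. Near-neutral peptides bind much less readily.

Positive charges also carry trifluoroacetate counterions, so your basic peptides will bring more of it into the wells. However, 32 µg/mL is only about 4–7 µM peptide, and allowing ten to fifteen counterions each gives roughly 0.04–0.1 mM trifluoroacetate. Inhibiting bacteria would be expected to take many millimolar at least. At pH 7.4 it is essentially all a poorly permeant anion, and 50 mM buffer easily absorbs any residual acid. It cannot plausibly account for a thousandfold kill.

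The likeliest explanation is that the two basic peptides are bactericidal under these conditions, probably through charge-driven attack on the envelope. A fall from about 10^6 to 10^3 CFU/mL meets the usual three-log definition of bactericidal activity.

Next, I would take the MIC and minimum bactericidal concentration from your dilution series and run time-kill curves, sampling from about 15 minutes to 24 hours. Alongside those, measure NPN uptake for outer membrane damage and SYTOX Green or propidium iodide uptake for inner membrane damage, with melittin as the comparator. Permeabilization that coincides with killing would support a membrane mechanism. Then test activity in physiological salt, magnesium and serum, and measure haemolysis and mammalian cell toxicity to decide which peptide deserves further development.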